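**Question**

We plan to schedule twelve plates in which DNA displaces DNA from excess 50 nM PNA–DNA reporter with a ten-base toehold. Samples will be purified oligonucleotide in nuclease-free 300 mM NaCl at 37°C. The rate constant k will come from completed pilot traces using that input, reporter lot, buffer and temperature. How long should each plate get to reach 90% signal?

**Model answer**

Degradation during a long session is little concern, since the mixtures are nuclease-free.

The schedule does rest on a transferred number, which misleads when its source differs from its destination. Ordinary gene-delivery doses, for instance, overshoot badly when used to seed sparse vascular lesions in mice. An all-DNA constant would similarly misjudge PNA, whose displacement rate rises beyond six toehold bases and only approaches 10⁵ M⁻¹s⁻¹ at ten.

Here, however, k comes from the very reaction being scheduled, and already includes its slowness. Apply the ordinary formula, t90 ≈ 2.3/(kR), with R = 50 nM and no further correction. If k were 5 × 10⁴ M⁻¹s⁻¹, each plate would need about fifteen minutes, and twelve consecutive plates about three hours plus handling.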